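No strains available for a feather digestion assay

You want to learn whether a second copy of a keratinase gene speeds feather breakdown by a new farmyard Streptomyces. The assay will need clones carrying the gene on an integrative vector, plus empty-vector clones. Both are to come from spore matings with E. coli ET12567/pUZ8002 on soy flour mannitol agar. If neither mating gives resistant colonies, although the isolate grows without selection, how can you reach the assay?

Repeat the empty-vector mating on both casein starch agar and soy flour mannitol agar, using donors S17-1 and ET12567/pUZ8002 on each. Give every plate 10 mM MgCl₂, 10⁷ spores from a shared batch and 10⁷ washed donors. Include plasmid-free donor controls.

More of the original plates would be wasted if your isolate resembles Streptomyces sp. MC1. That strain grows on either medium, but of the two only casein starch gives clones with plasmid pSC001. There, S17-1 typically supplies 10 to 30 times as many as ET12567/pUZ8002.

Select as usual and pick on day ten, including unusual colonies. Restreak on selective agar without added magnesium, and confirm both integration junctions by PCR.

If all four pairings fail, test the materials on a recipient known to conjugate, and fix materials or handling if that fails too. If it works, try your isolate as unheated, homogenized 24-hour mycelium, substituting 60 mM CaCl₂ for MgCl₂.

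Make both sets of clones with the best pairing, and put only verified ones into the feather assay.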